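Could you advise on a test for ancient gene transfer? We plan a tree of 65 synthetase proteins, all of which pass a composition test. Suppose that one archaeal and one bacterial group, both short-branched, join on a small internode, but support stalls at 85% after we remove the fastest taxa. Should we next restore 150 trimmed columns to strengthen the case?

Most people would ask about compositional bias, but your test argues against that.

What catches my eye is that both groups have a property, apart from ancestry, that could contribute to support. Whenever a statistic absorbs a second influence, it can endorse the wrong story. Brain imagers meet this when relating MRI signal to how widely fibres fan out: fanned regions also tend to be poor in myelin, so the estimate mixes two effects.

Your two groups have both changed little. If their real relatives evolve faster and attract each other, they can be left side by side, probably through residues retained from the common ancestor. You would infer a transfer that never occurred, and extra columns could just strengthen the bias.

Find out first whether they are simply your least diverged sequences, using measures that don't depend on your tree. Count unique substitutions at columns invariant in all but one or two sequences. Then make 100 random sequences of alignment length and average composition, and add each separately to a parsimony search with 20 random addition orders. Remove anything attracting at least 5%, and expect about four rounds, comparing ranks as taxa dwindle. If both groups sit at the bottom throughout, report that this tree cannot tell transfer from artifact, and look for a shared insertion.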